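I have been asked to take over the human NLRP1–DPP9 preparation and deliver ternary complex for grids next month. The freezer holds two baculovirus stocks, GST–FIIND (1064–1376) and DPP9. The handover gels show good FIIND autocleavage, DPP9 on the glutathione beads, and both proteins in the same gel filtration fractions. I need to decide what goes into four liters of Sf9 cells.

Where would my third component come from? I need a complete FIIND plus a free UPA. Cleaved FIIND stays tightly assembled, so these two stocks will release too little. Those gels could simply reflect binary binding, with a Kd of 2–4 µM. At 0.5 µM free FIIND, F/(Kd + F) gives about 15% occupancy, so SEC–MALS would show essentially bare DPP9.

I therefore need a third virus, with SUMO fused directly to UPA residue 1213. The cells' SUMO proteases will expose the native N-terminus that enters DPP9's active site. I would also prefer M1184V FIIND, to limit oligomers.

After coinfection, I will capture on glutathione, remove GST, and gel filter, discarding void and oligomer fractions. Then I will reinject at 0.5–1 mg/ml for SEC–MALS and fit each part of the expected double peak separately. A leading 250–265 kDa species would suggest one FIIND and one UPA per dimer, whereas 190–200 kDa means DPP9 alone.

Results differ between labs, so I will run the two-virus preparation alongside before scaling up. Occupancy on grids will need its own check.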